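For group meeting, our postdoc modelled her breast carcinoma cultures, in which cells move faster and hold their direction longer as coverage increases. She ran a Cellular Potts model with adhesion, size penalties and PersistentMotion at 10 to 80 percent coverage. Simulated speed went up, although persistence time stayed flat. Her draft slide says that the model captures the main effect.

That slide should wait. Extra speed without extra persistence suggests that the simulated cells may be coming apart and crossing through their neighbours, which size penalties cannot rule out. Colour the cells individually and count the connected pieces of each, allowing for wrapped edges. Then redo every coverage with only ConnectivityConstraint added, and verify that single cells still migrate sensibly. The curve may now slope downwards. If the gain leaves with the fragments, it was an artefact. Only a gain that remains in whole cells deserves a biological interpretation.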